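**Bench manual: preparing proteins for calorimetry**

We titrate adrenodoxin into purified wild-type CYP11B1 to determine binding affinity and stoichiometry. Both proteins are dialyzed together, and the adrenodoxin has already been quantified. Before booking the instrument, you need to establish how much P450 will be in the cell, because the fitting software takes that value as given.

1. Avoid relying on a routine CO difference reading. Even steroid-saturated CYP11B1 stays partly ferric in dithionite and escapes detection, which inflates the fitted number of adrenodoxins per enzyme.
2. Dilute a spare portion to about 1 µM and add 5 mM Cymal-5 without substrate. This detergent allows complete formation of the reduced CO complex.
3. Add fresh dithionite, scan, then gently bubble CO in the hood. Follow absolute spectra until the 448 nm band peaks, because subtraction hides leftover ferric enzyme at 392 nm.
4. Once conversion is complete, subtract the pre-CO scan. With a 1 cm path, stock µM equals (ΔA450 − ΔA490) × dilution / 0.091.
5. Cross-check an unreduced portion with 400 µM 11-deoxycorticosterone, using A393 × dilution / 0.096. Require pure protein and a full shift to about 392 nm, since this generic coefficient can also count inactive heme. Prefer this value if reduction stalls or a 420 nm band grows.
6. Fill the calorimeter from untreated stock, because Cymal-5 may occupy the active site.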